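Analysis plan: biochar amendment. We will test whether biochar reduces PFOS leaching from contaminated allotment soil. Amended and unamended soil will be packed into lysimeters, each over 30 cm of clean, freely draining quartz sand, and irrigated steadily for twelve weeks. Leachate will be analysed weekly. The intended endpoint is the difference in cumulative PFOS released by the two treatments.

Release will be calculated as leachate PFOS plus PFOS extracted from the sand at dismantling. Beneath topsoil, a thick, drained sand bed retains PFOS and postpones its main breakthrough for months, so leachate alone could make both treatments look clean.

Before packing, we will drip leachate-strength PFOS through outlets with and without sand at our unsaturated flow per unit area. If the extra lag takes a sizeable share of twelve weeks' drainage, we will pilot thinner or absent beds, whose benefit is unproven, checking fines and soil wetness. Every bed we keep will be extracted.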